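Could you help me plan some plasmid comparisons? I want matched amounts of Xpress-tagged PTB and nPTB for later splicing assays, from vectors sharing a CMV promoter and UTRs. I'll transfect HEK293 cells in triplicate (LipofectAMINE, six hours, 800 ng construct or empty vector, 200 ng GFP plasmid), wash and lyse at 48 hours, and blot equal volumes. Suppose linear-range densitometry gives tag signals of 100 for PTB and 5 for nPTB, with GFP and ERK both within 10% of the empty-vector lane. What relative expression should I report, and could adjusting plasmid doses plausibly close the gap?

Let's put the ratio on the board first: 5 over 100 is a twentyfold gap. Both proteins carry the same tag, are similar in size and come from the same promoter and UTRs, so the signals should compare fairly within the linear range.

Could nPTB be killing the cells that express it, so that we mistake cell loss for poor expression? To explain this gap, we would have to lose roughly 95% of the expressing cells. ERK alone might hide some loss, because untransfected cells also contribute to it. However, GFP enters largely the same cells as the construct, so it would collapse along with them. It stays within 10% of the empty-vector lane, which leaves cell loss, poor transfection and uneven loading far too small to matter.

Now we can ask whether dose will scale as we need. Raising nPTB twentyfold would take about 16 µg of plasmid per well, well beyond what this transfection would tolerate. Going the other way, 800 ng divided by 20 gives 40 ng of PTB plasmid, which is quite practical. The response may not be exactly proportional, especially if expression is nearing saturation at 800 ng, but that should only shift the matching dose within an easy titration range.

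We should report nPTB at about 5% of PTB, or twentyfold lower steady-state tagged protein at equal plasmid input. Adjusting doses can plausibly close the gap if we bring PTB down. We would keep nPTB at 800 ng and try 10, 20, 40 and 80 ng of PTB, topping up to 800 ng with empty vector and keeping GFP at 200 ng. That matches them at nPTB's low level. If the splicing assays need more protein, a codon-optimised nPTB construct is the sensible next step.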